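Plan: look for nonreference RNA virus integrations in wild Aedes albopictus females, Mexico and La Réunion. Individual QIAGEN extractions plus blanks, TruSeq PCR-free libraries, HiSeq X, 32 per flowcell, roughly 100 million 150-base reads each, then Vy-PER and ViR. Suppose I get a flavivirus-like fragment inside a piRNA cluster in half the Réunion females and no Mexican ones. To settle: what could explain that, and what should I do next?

PCR-free libraries on a HiSeq X patterned flowcell are prone to index hopping, so one true carrier could lend reads to its lane mates. The scale is small, though. About 15 Gb per female over a genome of roughly 1.3 Gb gives around 11-fold coverage, or 5- to 6-fold for a heterozygous insertion. Hopping at roughly 0.1 to 2% would give a noncarrier an occasional stray read. It would not give half the Réunion females several independent reads across the insert and its junctions, so require that support for each call.

An active infection is also a poor explanation, since these are DNA libraries and free viral DNA would not join the same mosquito flank in different females. Random ligation chimeras would not share a breakpoint either.

The likely explanation is a real, inherited endogenous viral element segregating in Réunion and absent or rare in the Mexican sample. Such fragments are common in Aedes piRNA clusters and often derive from insect-specific flaviviruses. Different founders and drift are enough to explain the contrast, which does not by itself imply selection or antiviral protection.

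Next, assemble the insert and flanks, and identify its closest viral relatives. Amplify and Sanger sequence both junctions. Genotype every female from the original DNA, with the blanks, using assays for occupied and empty sites, because this coverage will miss some heterozygotes in repetitive sequence. Report allele frequencies with intervals. If function is of interest, sequence ovarian small RNAs from carriers and noncarriers for antisense piRNAs.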